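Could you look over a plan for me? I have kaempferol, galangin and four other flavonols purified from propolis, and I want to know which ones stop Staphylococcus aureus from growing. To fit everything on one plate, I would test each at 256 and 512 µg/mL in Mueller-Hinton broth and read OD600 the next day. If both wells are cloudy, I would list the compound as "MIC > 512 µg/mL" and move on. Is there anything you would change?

Yes, add the lower concentrations, even though you will need more plates. In broth cultures of a reference S. aureus strain, kaempferol, galangin and quercetin inhibit within a narrow window, and turbidity returns at just two to four times the minimum inhibitory concentration (MIC). Both of your doses could lie above that window, so you could discard an active compound. Results differ between labs, even for the same flavonol, so use this plan to check the pattern on your own strain.

1. Dissolve each compound in DMSO at 10.24 mg/mL and make six successive twofold dilutions in DMSO.
2. Put 10 µL of each of the seven solutions into triplicate wells. Bring them to 200 µL with Mueller-Hinton broth containing about 5 × 10^5 CFU/mL. This gives 8, 16, 32, 64, 128, 256 and 512 µg/mL, all in 5% DMSO.
3. Add growth controls, 5% DMSO controls and a cell-free blank for each compound at each concentration. Flavonols are colored and poorly soluble, and the reader registers particles along with bacteria.
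4. Incubate at 37 °C, read every well at 600 nm after 20–24 h, and subtract the matching blanks.
5. Record the lowest concentration that prevents growth, together with any higher ones that permit it.
6. Where inhibition weakens as the dose rises, confirm that with colony counts or with replicated, blank-corrected growth curves read hourly for 24 h.

Give your other four compounds the same range, without assuming which way they will behave. Some flavonols show no reversal, and some isolates grow at every dose of kaempferol.

If a compound prevents growth at, say, 32 µg/mL but permits it from 128 upward, keep it as active and report both findings. Write "MIC > 512 µg/mL, tested at 8–512 µg/mL" only when the bacteria grow at all seven concentrations.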